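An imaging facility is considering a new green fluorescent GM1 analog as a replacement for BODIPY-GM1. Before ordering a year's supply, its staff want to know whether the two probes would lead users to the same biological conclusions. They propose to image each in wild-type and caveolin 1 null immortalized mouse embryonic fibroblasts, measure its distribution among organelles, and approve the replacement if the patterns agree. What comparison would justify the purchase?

Agreement between probes is most informative when there is a biological difference for them to detect. We therefore start from when that difference appears.

In some immortalized mouse embryonic fibroblasts, the genotypes are alike after 15 minutes of uptake. After hours of loading, nulls hold added glycosphingolipid in late endosomes or lysosomes, while wild-type cells gather it near the nucleus. Unlabeled GM1 also accumulates, so the effect does not require a dye. It follows that a faithful probe and one blind to this difference could both pass a 15-minute comparison. The test has to include long exposure.

1. Establish the reference first. Because other laboratories have had mixed results, the facility must see whether its own lines respond. Supply 5 µM albumin-complexed BODIPY-GM1 for 3 hours at 37 °C, wash, and chase for 1 hour at that temperature.
2. Image live with 20 nM LysoTracker Deep Red. Working from coded images, calculate each cell's F, the probe signal overlapping LysoTracker divided by its total probe signal.
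3. Define the contrast as mean F in nulls minus mean F in wild-type cells. Obtain it after 15-minute uptake too, and compare binding on ice to catch grossly unequal labeling.
4. Require a reference contrast near zero early and reproducibly positive late. Without that, this pair cannot serve as a benchmark for late sorting.
5. Repeat with the candidate, using the same conditions as a starting point.
6. If the probes disagree, load both lines with 5 µM unlabeled GM1 and 0.2% BSA for 3 hours at 37 °C. Stain with 0.5 µM Nile red and 20 nM LysoTracker Deep Red, and compare lysosomal inclusions against unloaded cells. This tests for storage without a tag, although it does not identify the stored lipid.

The facility should approve the replacement for this use only if it reproduces both the early similarity and the late separation.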